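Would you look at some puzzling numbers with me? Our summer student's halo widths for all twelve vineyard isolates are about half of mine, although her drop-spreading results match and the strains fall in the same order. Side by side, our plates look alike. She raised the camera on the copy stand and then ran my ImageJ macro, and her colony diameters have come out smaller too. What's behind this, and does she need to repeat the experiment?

This is almost certainly a scale error, and she shouldn't need to repeat the experiment. Raising the camera puts fewer pixels across each millimetre, so if your macro still uses your calibration, every length shrinks by the same factor. That explains the smaller colonies, the unchanged ranking and the matching drop results.

To confirm it, measure the dish width in pixels in one of her photographs and one of yours. Hers should be about half, and her colony diameters should be down by the same ratio. A ruler across a few real halos gives an independent check.

Her data can then be recovered from the original images:

- Find the Set Scale command or conversion factor in the macro. If there is neither, look for a global calibration carried over in ImageJ.
- Calibrate her images using a ruler in the frame or the dish itself. Measure the actual dish, since a nominal 90 mm plate is rarely exactly that. Draw a line across the same rim in the image and enter the distance under Set Scale in the Analyze menu.
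- Put that value into a copy of the macro so it cannot overwrite her calibration. If she moved the camera between sessions, calibrate each separately.
- Adjust any settings expressed in pixels, such as minimum particle size, then rerun and check the outlines on the smallest halos.

If only the spreadsheet survives, divide a few ruler measurements by her reported values and multiply all her lengths by the average ratio, provided the plates haven't changed. Areas need that factor squared.

Should the colonies agree after correction but the halos still differ, check the thresholding, since faint edges are sensitive to lighting and resolution. Measuring by hand will usually rescue those, and only plates with unreadable halos would need redoing.

For future runs, include a ruler at agar height in every photograph and have the macro ask for the scale.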